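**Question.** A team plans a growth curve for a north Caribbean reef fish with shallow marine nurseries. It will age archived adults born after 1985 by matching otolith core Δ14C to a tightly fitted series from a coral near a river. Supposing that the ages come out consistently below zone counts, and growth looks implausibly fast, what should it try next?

**Model answer.** The conversion was established on one material and applied to another, so any difference between them becomes a systematic error. Likewise, a fluorescent redox sensor joined to an enzyme gives shifted potentials when read with the free sensor's calibration.

Here the coral may lie above local fish, which neither its fit nor the river excludes. On a falling curve, a 5‰ surplus removes about two years from every age, inflating apparent growth.

The team should measure the offset before revising any counts. It should mill edges 0.2 mm deep from 25 to 30 adults of known capture date, covering several sites and three decades, and regress Δ14C on mid-formation date. If the coral is responsible, it should lie above this line, and redating the cores against the otoliths should close the gap.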